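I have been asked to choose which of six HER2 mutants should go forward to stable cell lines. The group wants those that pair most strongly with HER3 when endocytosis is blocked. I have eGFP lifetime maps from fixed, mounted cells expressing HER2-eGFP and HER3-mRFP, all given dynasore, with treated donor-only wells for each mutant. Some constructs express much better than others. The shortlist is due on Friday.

A quick ranking could simply reward the dimmest mutants. Dynasore fluoresces broadly, can outlast fixation and washing, and can fill the mountant, pulling eGFP's apparent 2 ns towards 0.7 ns. Dim cells suffer most, so my treated references cannot reliably cancel this false FRET.

I will first inspect raw backgrounds and compare drug with vehicle in identically mounted cell-free, untransfected and donor-only wells. I will also check acceptor anisotropy, which real transfer lowers. If the drug adds glow or shortens donor-only lifetimes, the shortlist waits for a repeat using dynamin knockdown.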